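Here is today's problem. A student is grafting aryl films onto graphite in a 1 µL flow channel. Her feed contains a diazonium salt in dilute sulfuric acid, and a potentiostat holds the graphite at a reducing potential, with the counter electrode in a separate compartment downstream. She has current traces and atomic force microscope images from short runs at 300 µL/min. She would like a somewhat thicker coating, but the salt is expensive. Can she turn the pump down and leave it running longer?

The usual move is just what she proposes, and its weakness is that slow liquid retains its byproducts. That matters when iodide is used to generate the aryl radicals. Iodine forms along with them and traps them extremely quickly, which is the likely reason that slow flow can leave a mere monolayer in that chemistry. There, you would hunt for an intermediate flow before extending the run.

But look at where her electrons come from. The electrode supplies them, and the byproduct is nitrogen, which leaves radicals alone. There is no iodide in the feed, and whatever forms at the counter electrode is kept away. She can go ahead in the ordinary way.

First, she calculates residence time as volume over flow. At present it is 0.2 seconds. Dropping to 60 µL/min makes it one second and buys five times the run time from the same amount of solution.

Second, she mounts fresh graphite, clears any bubbles, and repeats her original run at the lower flow, keeping concentration, potential and duration fixed.

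Third, she rinses the sample, scratches down to bare graphite, and measures step heights near the inlet, middle and outlet. She compares these with the same positions on her earlier samples. If the outlet end has become thinner, she should suspect ordinary reagent depletion and raise the flow a little.

Fourth, at the lowest flow that coats evenly, she tries progressively longer runs. She should expect the current to decay and growth to level off, because the film obstructs electron transfer. If it levels off too soon, she can try a modestly more negative potential.

Finally, she repeats her chosen recipe on fresh pieces to confirm the thickness, and multiplies flow by duration to find the solution needed per sample. So yes, she can turn the pump down.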